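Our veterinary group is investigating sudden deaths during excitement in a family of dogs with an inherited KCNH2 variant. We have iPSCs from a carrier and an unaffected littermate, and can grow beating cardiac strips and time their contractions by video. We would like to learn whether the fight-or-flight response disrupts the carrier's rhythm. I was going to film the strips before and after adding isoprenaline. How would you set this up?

Give the strips nerves from the carrier. The variant may make sympathetic neurons overexcitable, so isoprenaline alone could steady a tissue that its own nerves would disrupt. Fuse carrier sympathetic organoids to both carrier and littermate strips, keeping all-littermate controls. Six weeks later, film a baseline, add 100 nM atropine against cholinergic input, and stimulate with 30 µM nicotine. Compare interbeat interval standard deviations over the opening 30 seconds, before the response fades. Propranolol resistance would not rule out nerves. These conditions come from limited human tissue work, so first check that nicotine accelerates your innervated canine controls.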